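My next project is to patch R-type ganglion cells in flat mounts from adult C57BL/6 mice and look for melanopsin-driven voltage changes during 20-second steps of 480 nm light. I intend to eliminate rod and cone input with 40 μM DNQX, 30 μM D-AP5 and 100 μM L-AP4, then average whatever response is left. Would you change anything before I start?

Yes, include 1 μM ACET, a selective GluK1 antagonist. Your mixture only partly shuts down OFF input to R-cells, so your average would contain a sustained hyperpolarization, and perhaps offset bursts, driven by rods or cones. ACET takes away most of this. Results aren't identical across labs, so record the same steps just before and after adding it, comparing late-step voltage with baseline. Don't judge the block by spikes, since a silent cell can still hyperpolarize. Then, with all four drugs flowing, look for melanopsin's slow depolarization that increases with brightness.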